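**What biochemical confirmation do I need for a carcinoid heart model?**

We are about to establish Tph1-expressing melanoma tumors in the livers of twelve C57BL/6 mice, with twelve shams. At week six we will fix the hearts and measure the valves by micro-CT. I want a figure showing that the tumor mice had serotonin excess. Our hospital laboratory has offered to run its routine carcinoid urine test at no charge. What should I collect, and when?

Make serotonin itself, normalized to creatinine in 24-hour urine, your primary readout. The hospital's test will be 5-HIAA, which works in patients but can remain close to sham values in mice whose right valves are clearly enlarged. Urinary serotonin can rise severalfold in those same animals. Mice can dispose of serotonin by glucuronidation, which might explain the gap, though that is unproven here.

1. Put each mouse in its own metabolic cage for the 24 hours before termination, then freeze the urine promptly. Keep all twelve per group, since deaths, failed collections and scan artifacts may cost you about a third.
2. Thaw the samples, centrifuge for ten minutes at 2,000 × g and 4°C, and acidify to pH 2–3.
3. Use pilot sham urine to settle the dilution and quantification limit. Even tumor mice will have only trace amounts.
4. Quantify unconjugated serotonin by C18 HPLC with electrochemical detection against 50–5,000 nM standards. LC-MS/MS with deuterated serotonin is a reasonable alternative.
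5. Measure creatinine in the same urine and compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] with your concurrent shams.
6. Plot each value against tricuspid and pulmonary valve volumes, and confirm that the mitral and aortic valves are spared. A correlation across pooled groups does not establish a dose response.

Avoid relying on tail blood, which may show nothing, probably because the lungs remove serotonin first. Right ventricular puncture endangers the valves you want to scan, so do any comparison of ventricular and peripheral blood in separate mice.

The evidence is narrow and other labs report mixed results, so accept the free 5-HIAA as a secondary measure and check how both markers behave in your hands. An unchanged result there is no reason to abandon the model. If you need a cutoff, derive it from your controls and validate it in another cohort.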